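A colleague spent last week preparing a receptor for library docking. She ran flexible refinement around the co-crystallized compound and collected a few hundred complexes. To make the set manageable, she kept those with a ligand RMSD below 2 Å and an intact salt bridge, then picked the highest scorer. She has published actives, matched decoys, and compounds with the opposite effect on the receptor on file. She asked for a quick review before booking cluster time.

Restore the discarded complexes, and benchmark one model from each distinct interaction pattern against the crystal. Both of her filters judge a ligand that will be deleted before screening. A pocket formed around a flipped pose, or one lacking the salt bridge, may fit other actives best. Her near-native pick may have tightened around one chemotype and could screen worse than the structure she started with.

The revised procedure is as follows.

1. Normalize the docking and protein-quality scores, add them with equal weight, and retain roughly the best 25, whatever their poses.

2. Give each, and the crystal, an interaction fingerprint. For every pocket residue, record hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond contacts, separating charge signs and donors from acceptors.

3. Cluster hierarchically on Jaccard distance, which is one minus the ratio of shared contacts to contacts present in either complex. Cut at 0.6, then adjust from the dendrogram until a handful of groups remain.

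4. Advance the top scorer of every group, even a group of one. Test small groups in full if time allows, since a lower-ranked member can win.

5. Set some actives aside. Dock the rest, the decoys, and the opposite-effect compounds into the candidates and the crystal, taking the best of three runs.

6. Plot true-positive rate against the square root of false-positive rate, and convert the area A to 100 × (A − 1/3)/(2/3), so that random scores zero. Do this separately against decoys and opposite-effect compounds.

7. At 1%, 5%, and 10% of the ranking, divide each family's fraction recovered by the fraction of the library selected. Check whether one family explains any gain, choose for the chemistry wanted, and keep the crystal if it does best.

Support is retrospective and limited to a few GPCRs and one docking program. It does not show that odd poses usually win, so she should confirm her choice on the reserved actives.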